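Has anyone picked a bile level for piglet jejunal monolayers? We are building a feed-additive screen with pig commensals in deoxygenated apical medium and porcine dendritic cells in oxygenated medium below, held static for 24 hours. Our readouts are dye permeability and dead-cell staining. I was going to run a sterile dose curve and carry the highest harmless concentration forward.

A sterile dose curve assumes that adding bacteria can only make things worse, which may push your dose too low. Bile and commensals that each ruin hypoxic epithelium can be tolerated together. Whether pig cells behave this way is uncertain, so check directly. Bracket the piglet's fasting bile concentration, include zero, and run every level with and without your community under final assay conditions. Carry forward the most physiological level at which colonised wells remain as viable and tight as untreated hypoxic wells. Keep it even when bile or bacteria separately cause damage.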